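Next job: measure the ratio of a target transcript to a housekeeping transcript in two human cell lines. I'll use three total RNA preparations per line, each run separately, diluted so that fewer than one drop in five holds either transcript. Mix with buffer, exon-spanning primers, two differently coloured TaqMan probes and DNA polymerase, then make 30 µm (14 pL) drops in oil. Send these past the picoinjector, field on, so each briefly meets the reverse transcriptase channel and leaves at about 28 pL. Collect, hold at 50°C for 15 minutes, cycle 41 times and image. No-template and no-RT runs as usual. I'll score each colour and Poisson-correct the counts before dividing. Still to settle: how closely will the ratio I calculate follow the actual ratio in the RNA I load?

The calculated ratio should track the loaded ratio proportionally, with roughly 5% counting error given 1,000 positives per colour. Any difference in detection efficiency between the assays adds a constant multiplier.

Both transcripts are counted in the same drops, so RNA input and drop volume cancel. Doubling the volume changes no molecule counts, and missed injections cost both colours equally. Poisson correction handles multiple occupancy, provided double positives count towards both colours.

Could the injector carry RNA between drops? Contact is brief, flow is into the drop, and nothing has been amplified yet. Transferring a molecule would mostly just move a positive, with no preference for either transcript, so the ratio is unaffected.

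Reverse transcription can miss a different fraction of each transcript, so an exact molecular ratio needs calibration against a known RNA mixture. That factor should cancel between the cell lines. I'll proceed as planned and report each line's mean ratio with the spread across its three preparations.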